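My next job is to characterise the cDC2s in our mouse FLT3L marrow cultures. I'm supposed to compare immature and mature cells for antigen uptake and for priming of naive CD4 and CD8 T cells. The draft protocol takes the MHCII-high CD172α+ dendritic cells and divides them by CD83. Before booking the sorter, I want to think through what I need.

A quick result would credit immature cDC2s with another population's behaviour. About half of this gate can be CD115+ CX3CR1+ DC-lineage precursors, and as they are CD83−, they would land in my immature tube. They take up more antigen than cDC2s and prime poorly. That is just what I'd expect of immature cells, so I would never question it. Requiring high MHCII or Zbtb46 won't help, because the precursors have both.

What matters most, then, is gating on CD115 and CX3CR1 before CD83.

I'll begin with one unstimulated culture on day 8–9, since the pattern comes from a single laboratory using an unusually high nominal FLT3L dose. Working at 4°C, I'll block Fc receptors for 20 minutes and stain for 30, with fluorescence-minus-one controls for CD115, CX3CR1 and CD83. Within live CD11c+ B220− MHCII-high CD24-low/negative CD172α+ cells, I'll count the double-positives.

If there are hardly any, and the antibodies do stain fresh marrow monocytes, the draft can stand. If there are plenty, I'll separate them and compare their OT-II priming and survival with double-negative and unsplit cells.

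For the main experiment with the extra gate, I'll harvest on day 8–10, select CD115− CX3CR1− cells, and only then divide them into CD83+ and CD83− tubes. I'll read fluorescent antigen uptake separately in those two fractions and the precursors.

For priming, I'll pulse with 100 µg/mL ovalbumin for 30 minutes at 37°C, wash, and sort. Each fraction will be titrated against 25,000 labelled naive OT-II or OT-I cells for three to five days. I expect mature cells to prime CD8 cells far better than immature ones.

I'll log subset frequencies in every condition, and rewrite the draft so that "immature cDC2" means CD115− CX3CR1− CD83−.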